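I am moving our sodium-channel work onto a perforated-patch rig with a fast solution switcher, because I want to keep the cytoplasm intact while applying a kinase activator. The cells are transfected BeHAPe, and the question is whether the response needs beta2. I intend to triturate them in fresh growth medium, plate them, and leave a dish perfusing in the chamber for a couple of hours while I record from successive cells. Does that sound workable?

Perforated patch still needs a gigaseal, and fresh medium plus trituration can leave BeHAPe cells too blebbed to form one. Use 0.22 µm-filtered conditioned medium from cells cultured a week after reaching confluence. Detach with Versene a day ahead, wash and resuspend in that medium, and let a 10 µm mesh replace nearly all pipetting. Plate separate dishes in it overnight. Allow roughly 30 bath minutes per dish, including perforation and drug application. The guidance comes from limited experience with conventional whole-cell recording, so first check that your sequence fits while the membranes remain smooth.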